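Does a reagent confine itself to the task for which it was added? A maleimide dye is chosen to label cysteine, but if that residue is blocked in a disulfide, a long incubation decorates the protein's amines. The probe can still give a binding signal, concealing the error.

Ferrous iron is added to keep oxygenases active. With an enzyme that makes a cyclic peroxide, the excess can leave a rearranged product of identical mass, probably by cleaving the peroxide. In each case, unplanned chemistry supplies a convincing substitute for the desired molecule.

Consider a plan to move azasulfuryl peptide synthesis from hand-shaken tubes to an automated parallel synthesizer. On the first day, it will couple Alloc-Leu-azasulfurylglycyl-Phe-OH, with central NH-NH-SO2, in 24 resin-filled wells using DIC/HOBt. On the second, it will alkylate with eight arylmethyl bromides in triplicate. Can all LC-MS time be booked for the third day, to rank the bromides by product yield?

The timetable depends on activation doing nothing except joining acid to amine. Like the protein's amines or the peroxide, the sulfonyl-bound hydrazide NH offers another path. Probably through deprotonation, such fragments can break up and attach mainly their first residue. The extent for this sequence and instrument needs checking, but every well could lose most of its alkylation sites. Triplicates would agree, and good bromides would look poor.

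Schedule temporary protection of that nitrogen first. Allow about 19 hours for treating the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), followed by chromatography and 1.5 hours in 1:1 TFA/dichloromethane. Couple for 18 hours and cap. Book an LC-MS run at this point, which should show intact peptide rather than a deletion 241 Da below the unsubstituted target. Then remove Fmoc with 20% piperidine and start the 24 alkylations.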